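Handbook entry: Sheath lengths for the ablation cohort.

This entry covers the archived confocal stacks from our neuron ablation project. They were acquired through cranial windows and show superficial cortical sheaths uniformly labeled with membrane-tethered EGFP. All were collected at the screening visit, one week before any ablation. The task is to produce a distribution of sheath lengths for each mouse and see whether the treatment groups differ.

Measure these confocal stacks by ordinary tracing.

1. Record the acquisition date with each measurement, because timing determines which microscope is adequate. After axon loss, sheaths can develop dim bridges between bright pieces, and two-photon imaging is needed because confocal may show the bridges as gaps. Screening stacks predate ablation and contain healthy, uniformly labeled sheaths, so that concern does not apply.
2. Choose sheaths that run roughly parallel to the pia and lie wholly inside the volume. Steep sheaths look shorter in projection, and clipped ones have no measurable full length.
3. Trace each sheath from tip to tip on projections of about eight slices. Thin projections limit confusion with sheaths passing above or below.
4. Confirm the tips in individual slices, and accept clear ends as real. A short break between consecutive healthy sheaths is normally a node of Ranvier.
5. Summarize lengths by mouse and compare the groups, since sheaths from one animal are not independent. Save the traces so that the same sheaths can be found again.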